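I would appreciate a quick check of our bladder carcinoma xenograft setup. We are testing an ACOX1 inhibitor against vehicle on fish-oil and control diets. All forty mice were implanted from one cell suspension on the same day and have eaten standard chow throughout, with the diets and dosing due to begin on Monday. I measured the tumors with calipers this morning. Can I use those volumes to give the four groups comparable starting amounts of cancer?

Yes, use the caliper volumes. Size can mislead once fish oil and ACOX1 inhibition are acting together, because fluid, necrosis and possibly stroma may replace lost cancer cells. That is when efficacy needs whole-section scoring of non-necrotic, pan-keratin-positive cells. Your mice have received neither the diets nor the drug, so there is no reason for composition to differ between the future groups. Calculate volume as length × width² ÷ 2, rank the mice, and randomly assign each consecutive set of four across the four arms. Then confirm that the starting volumes are balanced.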